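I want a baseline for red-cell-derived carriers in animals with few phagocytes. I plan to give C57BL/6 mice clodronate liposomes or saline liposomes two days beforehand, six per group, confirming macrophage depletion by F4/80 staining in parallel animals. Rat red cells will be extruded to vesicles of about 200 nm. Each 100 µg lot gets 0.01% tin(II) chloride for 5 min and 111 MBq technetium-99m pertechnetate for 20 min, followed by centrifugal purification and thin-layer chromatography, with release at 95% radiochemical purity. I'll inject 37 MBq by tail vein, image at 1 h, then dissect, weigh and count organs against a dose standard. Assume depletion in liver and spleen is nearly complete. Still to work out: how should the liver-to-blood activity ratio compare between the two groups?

Vesicles of about 200 nm made from foreign red cells should be opsonized and cleared quickly, mainly by Kupffer cells and splenic macrophages. Removing those cells will reduce liver uptake and leave more activity circulating at 1 h. Could the control liposomes themselves block uptake and narrow the gap? That would require macrophages to remain saturated, but such blockade should have largely worn off after two days. Depleted livers will still contain activity from their blood pool and some endothelial uptake, so the exact fold change needs measuring. With liver activity per gram falling and blood activity rising, the liver-to-blood ratio should be clearly lower in the clodronate group.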